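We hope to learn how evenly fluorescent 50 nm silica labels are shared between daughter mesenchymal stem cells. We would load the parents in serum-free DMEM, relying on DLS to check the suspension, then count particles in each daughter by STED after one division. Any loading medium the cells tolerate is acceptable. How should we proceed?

Load at a modest dose in 10% fetal bovine serum. Without serum, silica that passes DLS still forms micrometre-sized clumps on A549 cells, saturating the STED detector and preventing counting. Whether your stem cells share that problem needs checking, so expose them with and without serum at your intended dose and time, and compare them at identical low-power confocal settings. Report objects per daughter for that loading medium, since a spot can hold several particles. If serum gives separate, unsaturated spots, use it for the division experiment.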